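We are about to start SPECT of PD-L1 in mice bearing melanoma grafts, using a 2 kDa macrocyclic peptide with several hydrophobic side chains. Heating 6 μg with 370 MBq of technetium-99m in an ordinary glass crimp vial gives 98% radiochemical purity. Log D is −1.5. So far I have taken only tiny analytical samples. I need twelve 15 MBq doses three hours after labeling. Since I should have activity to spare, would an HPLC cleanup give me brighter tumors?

You may have no activity to spare, and the cleanup could make the tumors dimmer.

Ordinary glass can keep upwards of 80% of such a small quantity of peptide. Those side chains can stick despite your log D, and analytical samples reveal nothing about the wall. Your supply equals starting activity × recovery × purity × decay factor. With recovery at one fifth, that is 370 × 0.2 × 0.98 × 0.71, or roughly 50 MBq against the 180 MBq you need. Plan on even less until you have checked.

1. Get silanized vials and label 5, 15 and 30 μg under your intended volume and heating conditions. Include your current vial for reference.

2. Withdraw each batch completely and put the liquid and vial separately in the dose calibrator. Divide decay-corrected liquid activity by starting activity to get recovery. If the crimp vial does well, you need not replace it.

3. Set carrier and activity together, using nmol = 1000 × μg / molecular weight. A reasonable starting recipe is 15 μg, or 7.5 nmol, with 740–1110 MBq in silanized glass. Dividing MBq by nmol gives about 100–150 GBq/μmol. Dispense what you need from that batch.

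4. Compare biodistribution at low, intermediate and very high molar activity, logging the peptide injected per mouse. With this sort of tracer, either stripping out the carrier or adding a large excess can cost about half the tumor uptake. A little unlabeled peptide probably occupies PD-L1 in other tissues, whereas a lot competes in the tumor.

5. Settle on a mass with dependable recovery in the useful range, and rehearse at full scale before imaging day.

These rough sizes rest on limited evidence. Your melanoma model may have a different optimum, and the new formulation will not necessarily release all its activity.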